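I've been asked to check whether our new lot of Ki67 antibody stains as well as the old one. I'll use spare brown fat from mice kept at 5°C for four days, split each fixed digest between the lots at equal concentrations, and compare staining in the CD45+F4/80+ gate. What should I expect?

I'm selecting cells by one marker in a remodelling tissue, and such markers can gather several lineages under one name. That causes trouble when a measurement is credited to just one of them. Here F4/80 will include monocyte-derived dendritic cells, and dendritic cells probably provide much of the Ki67, which would undermine a claim about macrophage division.

But my question concerns the antibody. Both tubes will hold the same mixture, and a cycling dendritic cell tests a Ki67 reagent as well as a cycling macrophage does.

I expect a Ki67-positive population, with matching percentages and brightness if the lots are equivalent. I'll keep the usual gate, use identical instrument settings, and accept the lot if the paired tubes agree within our normal replicate variation.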